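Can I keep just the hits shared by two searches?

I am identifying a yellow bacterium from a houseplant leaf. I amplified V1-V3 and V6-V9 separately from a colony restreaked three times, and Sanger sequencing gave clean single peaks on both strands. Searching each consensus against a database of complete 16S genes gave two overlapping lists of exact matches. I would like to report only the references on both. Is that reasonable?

Yes, take the overlap.

Using two regions can backfire when community reads go into a mixture model that estimates reference abundances. Such a model tries to reproduce how many reads each region yielded. If a species is overamplified in one, or some reads carry errors, it may pull in additional references. In that setting you would run the regions individually as well as together to see which leaves the least ambiguity.

You have one purified isolate and an unambiguous consensus for each fragment. Your searches ask only whether a reference contains that sequence. Even if one PCR made ten times as much product as the other, the hits would be the same. Requiring both matches can only shrink the shorter list or leave it as it is.

Match the lists by accession number and report every shared entry, along with the database version and the regions covered. If several species remain, name them all, since these fragments cannot separate them. Your organism's own complete sequence may also be absent from the database.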